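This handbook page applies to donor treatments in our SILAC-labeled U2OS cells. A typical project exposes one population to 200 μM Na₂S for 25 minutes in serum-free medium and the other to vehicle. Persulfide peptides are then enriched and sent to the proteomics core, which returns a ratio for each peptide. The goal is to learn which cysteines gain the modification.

Pilot sulfide beside a polysulfide positive control before starting the full project.

1. Compare your Na₂S pulse with vehicle, because brief exposure may measurably raise almost no sites.
2. Include 200 μM Na₂S₄ for 30 minutes, because it should raise most sites, as hours of GYY4137 also can.
3. If only polysulfide shifts the ratios, record no detectable sulfide induction. If neither does, check reagents, enrichment, and normalization.
4. Check flat results by measuring total persulfidation, because labs' findings differ. Sulfide can raise total signal in other cells over 1 to 24 hours, and the discrepancy is unexplained.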